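When you uncage Ca²⁺ to measure its spread, it is unsafe to treat the speed obtained with whole-cell loading as a property of the cell. In cochlear outer hair cells, the signal travels from apex to base about three times more slowly after whole-cell loading than in intact cells loaded with AM esters, and responses are much smaller. Cells patched at the base also show faster spread toward the apex than away from it, whereas intact cells show little difference, although this directional comparison rests on few cells.

Measure spread in intact cells:

1. Prepare 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM. Just before use, dilute to 20 µM in DMEM with 250 µM sulfinpyrazone.
2. Incubate explants for 40 min at 37°C, rinse three times in L-15 and image immediately at 22–24°C. Exclude swollen or blebbing cells.
3. Use 470/40 nm excitation and 525/50 nm emission, with confocal imaging if background requires it.
4. Flash the apex or base with a 355 nm spot about 5 µm wide for 5–150 ms.
5. Calculate ΔF/F₀ per pixel and plot it against axial position and time.

For electrical recording, combine AM loading with perforated patch (120 µM gramicidin), allowing 10–20 min for perforation. This gives large responses, but its effect on spread is unknown.

Whole-cell pipettes exchange solutes with the cytosol, and buffers alter Ca²⁺ spread. One possible explanation is that fresh chelator from the pipette slows signals approaching it. Alternatively, overall buffering or washout could slow the spread while basal Ca²⁺ stores create a real asymmetry. Leaving cells intact avoids pipette exchange either way. However, AM loading leaves concentrations unknown, and the large responses probably saturate the dye, which could inflate speed and hide asymmetry.

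If responses plateau in intact cells, weaken the flash until they are clearly smaller. If speed changes, report it against response amplitude.

The loading effect holds for mid-cochlear outer hair cells in P6–12 rat and mouse explants at room temperature, with NP-EGTA, Fluo-4 and a basal pipette containing Cs⁺-based solution. Decay constants do not clearly differ between methods, and a delayed basal peak appears with both but is smaller in patched cells. For other cells, reagents, temperatures or pipette positions, treat loading as a possible influence on spread. By default, measure speed and directionality in intact, AM-loaded cells.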